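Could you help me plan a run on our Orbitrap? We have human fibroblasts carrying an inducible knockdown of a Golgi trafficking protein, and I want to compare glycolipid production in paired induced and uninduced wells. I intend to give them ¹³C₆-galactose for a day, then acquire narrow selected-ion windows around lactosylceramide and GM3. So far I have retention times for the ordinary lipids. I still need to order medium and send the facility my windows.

Order DMEM with 25 mM glucose and supplement it with 2.5 mM tracer, without starving the cells. Although cutting glucose should reduce isotope dilution, partial or complete removal reportedly weakens labeling considerably. That evidence is only qualitative, so before cutting any, compare labeled amount per milligram of protein and labeled fraction after 24 hours at 0, 5 and 25 mM, with tracer fixed.

Make your singly charged windows cover unlabeled, +6.02 and +12.04 ions, and sum the labeled pair. Expect mostly M+12, since epimerization labels the lipid's glucose too.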